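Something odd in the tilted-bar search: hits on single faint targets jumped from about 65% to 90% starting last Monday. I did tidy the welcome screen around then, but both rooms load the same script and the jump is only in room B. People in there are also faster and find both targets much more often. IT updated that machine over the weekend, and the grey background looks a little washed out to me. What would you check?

My best bet is that the update changed room B's gamma or colour output, making your faint bars easier to see. That would explain the washed-out grey, faster responses and better detection. The welcome screen is unlikely, since both rooms share it.

Record the current settings, then measure the background and a patch of the faint bar's grey in both rooms with a photometer, while running your experiment software. Higher contrast in B would largely settle it. Without a photometer, compare a grey step pattern by eye.

Check first for a lost colour profile or gamma table, and reload your calibration. Next, look for an RGB range mismatch, and set both graphics card and monitor to full range (0 to 255). Then turn off HDR and any contrast enhancement. If luminance matches between rooms, check resolution and scaling by measuring a bar with a ruler, and check refresh rate if you time exposures in frames.

If you can't restore the match, ask IT to roll back the driver, then recalibrate. Pause testing in B meanwhile, and keep its data since Monday separate, as those people probably saw different stimuli. A quick luminance check after each update will catch this next time.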